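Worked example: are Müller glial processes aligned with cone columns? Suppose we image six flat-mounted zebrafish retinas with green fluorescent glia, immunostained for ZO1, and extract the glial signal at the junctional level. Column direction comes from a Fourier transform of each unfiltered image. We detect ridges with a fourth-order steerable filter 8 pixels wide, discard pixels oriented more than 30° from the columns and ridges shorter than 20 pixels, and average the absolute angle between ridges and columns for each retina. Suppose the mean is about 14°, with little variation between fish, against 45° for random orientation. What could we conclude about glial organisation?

At the junctional level, a Müller cell wraps thin processes around neighbouring photoreceptors and is anchored to them by ZO1-containing junctions. During dissection it loses its circulation and may begin to swell, and during flattening it is stretched, especially near the cuts. Could this erase or impose alignment? With prompt fixation, the junctions should hold the glia and cones in register, and distortion would move both together. Substantial rearrangement should also show as a disrupted ZO1 mosaic. In intact regions, the cell is probably measured in nearly its living arrangement.

The larger difficulty comes after imaging. A process running at 10° to the columns is counted, whereas an equally real one at 60° is discarded. Every retained angle must lie between 0° and 30°, so a network with no preferred direction gives a mean of about 15°. The 45° benchmark applies only when the full range from 0° to 90° is kept. The observed 14° is just one degree from the appropriate expectation, and the length cutoff could supply that degree, because ridges near the angular limit are more easily broken into short, rejected fragments. Close agreement between fish is also expected when the same selection determines every result.

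Taking the column direction from the same image could add a smaller bias. If glial fluorescence contributes to the Fourier peak, the glia are partly being compared with themselves.

These measurements therefore provide no evidence of alignment, although they do not exclude it. The existing images should be reanalysed without the angular cutoff, with column direction taken from the ZO1 cone mosaic alone. The full distribution of ridge angles should then be compared with that from randomly rotated glial images passed through the same pipeline. An excess of ridge length near 0° would support alignment, while peaks at both 0° and 90° would suggest a lattice surrounding the cones.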